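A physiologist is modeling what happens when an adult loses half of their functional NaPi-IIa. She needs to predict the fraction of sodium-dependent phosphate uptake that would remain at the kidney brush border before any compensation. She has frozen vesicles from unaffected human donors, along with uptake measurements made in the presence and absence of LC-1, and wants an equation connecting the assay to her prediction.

Most people would halve the LC-1-sensitive uptake and subtract it from the total. Writing out the components shows why that fails.

Let A be uptake through NaPi-IIa, B through NaPi-IIb/c, and R through non-SLC34 carriers. With vehicle, sodium-dependent uptake is V = A + B + R. Although reported as a NaPi-IIa inhibitor, LC-1 acts on all three SLC34 proteins, leaving P = R. Thus V − P equals A + B. In mice B is nearly zero, but in humans it is roughly 20–40% of V. The NaPi-IIa share comes out that many points too high, and the predicted loss about 10–20 points too high.

Three unknowns require a third measurement. The selective inhibitor BAY-767 removes A alone, leaving S = B + R. It follows that A/V = (V − S)/V, B/V = (S − P)/V, and R/V = P/V. The fraction remaining in her model is therefore 1 − 0.5 × (V − S)/V.

The assumptions behind this algebra dictate the procedure.

1. The components must match across treatments, so split each preparation three ways and hold DMSO at 1%.
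2. Block must be complete, so titrate both compounds in vesicles from 1 nM to their 100 µM solubility limit, where inhibition is generally strongest, and seek plateaus. Surviving NaPi-IIa activity in S understates A, cross-inhibition overstates it, and surviving SLC34 activity in P overstates R.
3. Uptake must represent a rate, so use the linear phase, ten seconds at 25°C and pH 7.4.
4. Only sodium-dependent transport belongs in the equations, so subtract KCl triplicates from NaCl triplicates for every treatment.
5. Inhibition must be specific, so require unchanged sodium-independent phosphate and sodium-dependent leucine uptake, with V ≥ S ≥ P within error.

Solve for each donor without pooling ages or sexes. The equations neither split B nor identify R, and they describe vesicles only. Because the typical size of B rests on limited tissue, her own S − P is the better guide.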